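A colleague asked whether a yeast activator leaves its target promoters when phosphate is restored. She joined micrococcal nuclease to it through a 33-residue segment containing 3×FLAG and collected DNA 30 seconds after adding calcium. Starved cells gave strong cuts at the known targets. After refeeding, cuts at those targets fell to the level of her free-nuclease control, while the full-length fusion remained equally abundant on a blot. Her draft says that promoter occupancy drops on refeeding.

Keep the conclusion, and finish the comparison in the ordinary way. A reviewer should hesitate over an expressed fusion that fails to cut when it has a short linker and has never been seen to work. With only about eight residues, a protein may bind and still leave no cuts, probably because its tagged end lies too far from the DNA. The remedy in that case is to lengthen the linker before saying anything about binding.

Her construct already has the long, epitope-containing linker, and it cuts these very promoters in starved cells. Its reach is therefore established. The blot also excludes loss of the protein, and the early sampling avoids the doubts attached to prolonged digestion.

For the figure, she should multiply each library's fragment-end counts by genome size over mapped fragments, then subtract the free-nuclease signal from the same condition, normalized likewise. She can plot starved and refed averages across 100 bp windows at the targets, showing each replicate. No further construct is needed to report reduced occupancy.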